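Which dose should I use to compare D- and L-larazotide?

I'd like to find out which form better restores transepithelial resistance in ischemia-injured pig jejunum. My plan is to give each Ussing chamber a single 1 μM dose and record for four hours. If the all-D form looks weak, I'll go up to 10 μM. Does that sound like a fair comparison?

Include a lower dose. The D form helps recovery at about 0.1 μM, with no clear benefit at 1 or 10 μM. It also loses its end glycines on this tissue and lasts only about twice as long as L. Its main fragment inhibits recovery when added in roughly hundredfold excess, though that doesn't prove why higher doses disappoint.

What labs find differs, so verify survival yourself. Give matched tissues and tissue-free chambers equal concentrations of each form, and run LC-MS at 0, 30, 60, 120 and 240 minutes. Follow the parents plus products cut from either or both ends. D chiefly loses one N-terminal glycine and L the C-terminal one, so a single fragment won't serve for both.

Why would an all-D peptide break down? Glycine is achiral, so those residues are unchanged. Brush-border enzymes such as aminopeptidase M most likely keep trimming them, although uptake, adsorption or passage may account for some loss.

If your parent falls as these fragments rise, time the comparison around your measured half-life, and test both forms across a range that brackets 0.1 and 1 μM.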